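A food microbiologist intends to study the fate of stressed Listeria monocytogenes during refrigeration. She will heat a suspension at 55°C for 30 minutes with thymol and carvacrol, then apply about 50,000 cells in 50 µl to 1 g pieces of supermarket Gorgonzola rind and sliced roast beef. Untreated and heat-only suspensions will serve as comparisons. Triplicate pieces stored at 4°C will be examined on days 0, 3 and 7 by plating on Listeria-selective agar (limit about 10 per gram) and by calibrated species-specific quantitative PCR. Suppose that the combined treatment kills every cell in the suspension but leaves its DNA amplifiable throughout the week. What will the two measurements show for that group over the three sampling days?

Think of what a cell goes through here. During the half hour at 55°C, thymol and carvacrol disrupt its membrane, and on your assumption it is dead before it reaches the food. Dilution of the compounds, their absorption into fat and a week among nutrients might let an injured cell recover, but cannot revive this one. Its DNA stays in place, neither copied nor lost, and ordinary qPCR will count it just as it counts DNA from a living cell.

The food has its own inhabitants, however. Gorgonzola rind and sliced meats sometimes carry L. monocytogenes, which can grow at 4°C, and some rind organisms can grow on selective agar. Resident Listeria would need to reach only about 10 per gram to appear on plates, but tens of thousands per gram to move the qPCR noticeably. Most retail portions have no countable L. monocytogenes, so this is a possible exception rather than the expected outcome. Uninoculated pieces from the same packs, with confirmation of any suspect colonies, would keep her from mistaking it for recovery.

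The dead cell's DNA must also get through extraction from a fatty, protein-rich food. Incomplete recovery or PCR inhibition could lower the estimate a few fold, especially in rind, unless the calibration uses the same matrix. That offset should be similar on each day, and is unlikely to erase an input of 50,000 cells.

You should therefore expect no L. monocytogenes colonies from either food on days 0, 3 and 7, reported as below about 10 CFU per gram. The qPCR should remain roughly flat at about 50,000 genome equivalents per gram, or 4.7 log, subject to recovery. That gap reflects DNA from dead cells, so it would not be evidence of a viable but non-culturable population.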